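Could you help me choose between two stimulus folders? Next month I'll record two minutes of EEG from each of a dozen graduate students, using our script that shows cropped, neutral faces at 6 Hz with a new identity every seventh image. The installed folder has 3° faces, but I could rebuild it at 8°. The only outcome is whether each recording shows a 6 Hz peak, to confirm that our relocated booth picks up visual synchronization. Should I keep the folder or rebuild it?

Your installed folder will do. Face size becomes a concern when you need the identity response, at 6/7 Hz and its harmonics. At 3°, that response often escapes detection in two minutes, which is why identity experiments should use about 6.7–12°. Your sole outcome is the base response, and it almost always stays significant with 3° faces.

Here is what I would do.

1. Run the existing script for two minutes per student, with their gaze on the usual cross.
2. Compute the amplitude spectrum over a whole number of stimulation cycles, and pool your usual posterior electrodes.
3. Subtract the mean of the neighboring bins from the 6 Hz amplitude and divide by their standard deviation. Treat z > 1.64 as confirmation.
4. If a peak is missing, check electrode contact, display timing and whether the student was watching.

The script's identity changes may or may not yield significant peaks, and their absence would be no mark against the booth or the students. Keep the 3° folder and go ahead.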